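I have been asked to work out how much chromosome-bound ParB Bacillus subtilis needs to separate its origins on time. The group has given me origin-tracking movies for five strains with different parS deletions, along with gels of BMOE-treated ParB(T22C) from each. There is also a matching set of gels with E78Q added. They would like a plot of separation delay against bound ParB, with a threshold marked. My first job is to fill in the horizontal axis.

I should build that axis from ChIP on the hydrolysis-proficient strains before fitting any threshold. The gels record whether the gate is shut, and much of the ParB in partition complexes apparently has it open, presumably because hydrolysis outpaces closure. Even the strain with every site should sit near background, so I could wrongly conclude that segregation needs almost no bound ParB. E78Q closes largely without parS, so those gels could suggest that segregation fails despite plentiful loading.

I will start with anti-ParB ChIP-qPCR, measuring recovery over input at each site, its flanks and a distant locus, with a strain lacking parS as the baseline. Since the plot needs one total per strain, I will then run ChIP-seq with a spike-in and sum the background-subtracted signal across each whole enriched region. Peak height would mix amount with spreading.

I will check the ranking against the fraction of fluorescent ParB in foci. Only then will I plot the delays, stating any threshold as occupancy relative to the strain with all its sites.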